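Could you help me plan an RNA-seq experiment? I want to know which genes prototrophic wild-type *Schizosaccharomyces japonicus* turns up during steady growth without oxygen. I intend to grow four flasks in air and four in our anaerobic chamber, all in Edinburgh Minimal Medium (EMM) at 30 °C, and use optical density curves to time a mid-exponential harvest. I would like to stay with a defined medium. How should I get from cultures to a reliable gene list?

Your gene list depends most on whether the chamber cultures are really growing. If they stall, you will be sequencing arrested cells. *S. japonicus* needs neither oxygen nor added sterols, and in EMM at 37 °C it can roughly match its aerobic pace. But laboratories get different outcomes in anaerobic EMM, including no growth, and the difference remains unexplained. Try it at your own 30 °C before paying for libraries.

1. Grow overnight starters in air in EMM and in yeast extract with supplements (YES). Do the same with viable *S. pombe*, your negative control.
2. Transfer each into an oxygen-purged batch of its own medium in the chamber. As these precultures finish exponential growth, inoculate replicate flasks, passaging the control too. Keep *S. japonicus* in aerobic EMM alongside.
3. Believe only growth that carries on in these second flasks. Even *S. pombe*, which requires oxygen, manages a few divisions at first. If it keeps going, look for oxygen and start over.
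4. With the control stopped, stay with EMM if it sustains *S. japonicus*. Change medium if anaerobic EMM is its only failure, even if that comes during preculture. If it fails in other flasks too, troubleshoot the strain, media and chamber.
5. Your defined alternative is yeast nitrogen base without amino acids, plus 111 mM glucose, 14.7 mM potassium hydrogen phthalate, 15.5 mM disodium hydrogen phosphate, 93.75 mg/l adenine, and 75 mg/l each of uracil, histidine and leucine. Include everything despite the prototrophy, because that is the formulation known to work. Like YES, it supports anaerobic growth at 30 °C, though I am not drawing on a head-to-head test against EMM. Confirm it in your chamber.

Then run all eight flasks in the chosen medium, so that nutrition is not confounded with oxygen. Preculture the anaerobic four as above, harvest each group in its own mid-exponential phase, and test for differential expression between them.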